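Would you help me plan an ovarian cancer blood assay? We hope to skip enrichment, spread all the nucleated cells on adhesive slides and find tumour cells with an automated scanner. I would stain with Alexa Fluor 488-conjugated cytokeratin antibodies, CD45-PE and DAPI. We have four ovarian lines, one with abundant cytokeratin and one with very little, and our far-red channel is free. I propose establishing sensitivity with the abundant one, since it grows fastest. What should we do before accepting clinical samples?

Base the decision on your lowest-expressing line. In spiked blood on microwell chips, a directly labelled green cocktail finds most cytokeratin-rich cells yet only about one in ten low-cytokeratin lung cancer cells. Indirect staining, with a fluorescent secondary, lifts that to between half and three-quarters. Whether ovarian cells on slides share the problem is an open question, but if they do, your proposed validation would conceal it.

1. Label the lowest and highest expressers with a fixable far-red tracker. Mix known numbers of each separately with donor leukocytes.
2. Attach, fix and permeabilise matched aliquots. Give one set your direct stain.
3. Stain the other set at room temperature, preparing both antibody solutions in PBS with 1% BSA, 0.05% Tween 20 and 1:10 Fc receptor block. Apply unlabelled CK3-6H5, AE1 and AE3 at 5 µg/mL for 30 minutes and wash three times.
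4. Add subclass-specific Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, CD45-PE 5B1 at 1:11 and DAPI at 0.5 µg/mL for 20 minutes, and wash three times. Avoid mouse IgG1 CD45 clones, which would attract the secondary to leukocytes.
5. Fix your thresholds using unspiked and no-primary slides.
6. Divide tracker-positive cells by cells added to measure recovery. Then find what fraction of tracked cells score cytokeratin-positive.

Deal with poor recovery first. If even the high expresser scores badly, sort out staining and imaging. Otherwise, look at the low expresser. If neither stain finds it well, try adding a non-cytokeratin marker and repeat the comparison.

You might ask, "Does anyone actually know why the direct stain misses them?" The cause is not settled. The signal is probably too dim to score, but the indirect recipe also changes dye and antibody concentration. You can choose without resolving that. Retain your conjugates if both stains perform similarly well on the low expresser, and adopt the indirect stain if they fall well behind.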